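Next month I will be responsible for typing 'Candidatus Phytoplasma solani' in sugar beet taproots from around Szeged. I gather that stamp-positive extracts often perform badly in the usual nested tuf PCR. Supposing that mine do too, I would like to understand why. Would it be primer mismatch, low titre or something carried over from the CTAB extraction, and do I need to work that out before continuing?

I can expect almost half of my infected roots to show a faint tuf band or nothing, but the cause is unsettled. Most such extracts amplify for vmp1, so the DNA is usable. Running fusAF1/tufBR1 and then fusAF2/tufBR1 retrieves around nine in ten. Even that would not demonstrate mismatch, since some of the gain could come from simply trying again. I don't need an explanation to proceed. I will rerun every failure that way, then distinguish tuf-a, tuf-b and tuf-d with separate HpaII and TaiI digests.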